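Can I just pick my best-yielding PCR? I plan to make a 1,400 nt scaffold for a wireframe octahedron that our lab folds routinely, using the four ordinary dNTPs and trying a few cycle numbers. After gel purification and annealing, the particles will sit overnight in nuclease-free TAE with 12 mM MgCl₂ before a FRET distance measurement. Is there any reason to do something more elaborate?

Your plan is fine. Choosing by yield becomes misleading when people add α-thio-dNTPs to protect a small wireframe from serum. At 35% or more, PCR can still work while folding and survival suffer, which is why 20% is the starting level for that job. Your reactions contain only ordinary dNTPs, and your particles will stay in nuclease-free buffer, so an unmodified scaffold is the right choice. Take the condition that gives the most clean, full-length product, anneal with the usual tenfold staple excess, and run your normal folding gel.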